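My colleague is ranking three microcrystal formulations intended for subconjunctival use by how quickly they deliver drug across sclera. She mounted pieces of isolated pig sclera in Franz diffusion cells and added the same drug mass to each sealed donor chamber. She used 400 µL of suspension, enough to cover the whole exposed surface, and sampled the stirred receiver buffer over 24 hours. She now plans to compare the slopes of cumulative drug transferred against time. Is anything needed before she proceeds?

Her setup and analysis suit the question. A generous volume becomes a concern in a living eye, where spreading a fixed dose of slowly dissolving particles under the conjunctiva can reduce retinal delivery. The suspected causes are greater loss to blood and lymph, and leakage from the bleb. She has isolated sclera beneath a sealed chamber, with no circulation and no needle track. Neither loss can occur, and covering the whole surface properly gives every cell the same diffusion area.

She should go ahead. At each sampling time, cumulative transfer equals the receiver concentration multiplied by the receiver volume, plus all drug removed in earlier samples. Dividing by the exposed area and fitting the linear portion against time gives the flux. She should make the usual checks for leaks, trapped bubbles and comparable tissue thickness, and confirm that the receiver stayed below about a tenth of saturation.

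The resulting ranking describes transport across sclera. Choosing an injection volume for animals will be a separate decision.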